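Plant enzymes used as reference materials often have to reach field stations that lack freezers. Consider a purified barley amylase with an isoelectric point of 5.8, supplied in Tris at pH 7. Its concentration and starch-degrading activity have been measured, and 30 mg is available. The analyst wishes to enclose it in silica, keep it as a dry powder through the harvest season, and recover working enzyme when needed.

Begin with 50 mM glycine at pH 7.4, removing the Tris and using no additives. Acidic and near-neutral proteins can be captured almost completely in this medium, whereas Tris at pH 7 may leave virtually nothing to filter. Weak attraction to anionic silica is the likely, though unproven, reason. A basic fusion partner does not guarantee success, and magnesium can increase the precipitate while most protein remains in the liquid.

Experience with glycine is limited, and some near-neutral proteins do work in Tris, so always confirm the choice on a small scale.

1. Prepare 1 mL samples at 1 mg/mL in the glycine solution, in 50 mM Tris at pH 7, and in that Tris with 20 mM calcium chloride, the preferred fallback. Make a protein-free blank for each.
2. Add prehydrolysed tetraethyl orthosilicate at 1:50. Follow the pH, which glycine holds poorly.
3. After one hour, centrifuge at 14,500 × g and wash with water. Assay the liquids and compute capture as 1 − (protein mass in supernatant and wash)/(input mass).
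4. Scale up the best condition. Collect the solid on a 0.7 μm glass-fibre filter, assay the filtrate, wash, and dry for 24–48 hours. Each milligram of protein should yield roughly 2.5–3.5 mg of powder.
5. Release the enzyme for one hour, using 1 mL of liquid per milligram of powder. The liquid consists of equal parts 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. Acidified fluoride demands hydrofluoric acid precautions.
6. Exchange the buffer and compare recovered protein with input, allowing for about 0.27 mg per milligram of powder.
7. Stress portions of powder and untreated solution at 37 °C for seven days and at 95 °C for 2.5 hours. Compare released and untreated enzyme with unstressed amylase by SDS-PAGE, circular dichroism, light scattering and starch hydrolysis.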